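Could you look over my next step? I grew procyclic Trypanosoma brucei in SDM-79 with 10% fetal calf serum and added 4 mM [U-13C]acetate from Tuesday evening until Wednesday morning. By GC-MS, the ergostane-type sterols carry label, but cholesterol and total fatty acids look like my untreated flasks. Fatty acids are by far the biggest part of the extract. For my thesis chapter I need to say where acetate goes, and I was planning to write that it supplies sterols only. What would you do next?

Hold that sentence, because the abundance of your fatty acids may be hiding their synthesis. Equal acetate input into a pool ten times larger gives a tenth of the excess enrichment, which is easily lost against natural 13C. Repeat the feeding with [1-14C]acetate, which has almost no natural background. Transesterify the lipids, separate methyl esters from sterols by TLC, and count both. Divide each band's dpm by the medium's dpm per nmol of acetate, then compare per hour and per cell. Until then, describe fatty acid labelling as below detection.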